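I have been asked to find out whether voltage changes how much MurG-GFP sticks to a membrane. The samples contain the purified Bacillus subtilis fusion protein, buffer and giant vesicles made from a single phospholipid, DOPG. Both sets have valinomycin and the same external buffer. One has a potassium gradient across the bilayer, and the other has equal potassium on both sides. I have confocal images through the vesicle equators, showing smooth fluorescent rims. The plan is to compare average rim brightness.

My first question is whether an average could hide something. In living B. subtilis it could, because depolarization clusters MreB, which is thought to gather fluid membrane domains into patches. MurG follows those domains, so its pattern changes while it remains bound. There I would need to score large foci, small foci and cytosolic signal separately.

These vesicles contain one fluid lipid and no MreB or lipid II. They have no such domains to gather, and the smooth rims agree with that. Average rim brightness is a fair measure of binding, so I will follow the plan.

I will select single-walled vesicles of similar size, imaged with identical settings and without saturation. For each, I will average the intensity around the rim and subtract the local background. I will then compare the two conditions across independent preparations, with equal protein and lipid concentrations. A potential-sensitive dye will confirm that the gradient holds a voltage throughout imaging. A dimmer rim will mean less bound protein, and equal brightness will mean no detectable voltage effect.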